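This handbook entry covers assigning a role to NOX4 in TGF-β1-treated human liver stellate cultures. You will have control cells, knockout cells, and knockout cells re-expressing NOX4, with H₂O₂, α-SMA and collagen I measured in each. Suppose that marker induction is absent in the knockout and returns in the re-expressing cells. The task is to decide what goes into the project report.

A knockout that still activates may be relying on another oxidase, as stellate cells can on NOX1. That situation calls for absolute peroxide comparisons and silencing the second enzyme. Results differ between labs, so go by your own cells.

1. Check the knockout's markers against the control. Induction is abolished here, so no backup is masking NOX4.
2. Check the rescue. Restored induction ties the defect to NOX4 rather than an off-target edit.
3. Report that activation requires NOX4 in these cells, and proceed without a second knockdown.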